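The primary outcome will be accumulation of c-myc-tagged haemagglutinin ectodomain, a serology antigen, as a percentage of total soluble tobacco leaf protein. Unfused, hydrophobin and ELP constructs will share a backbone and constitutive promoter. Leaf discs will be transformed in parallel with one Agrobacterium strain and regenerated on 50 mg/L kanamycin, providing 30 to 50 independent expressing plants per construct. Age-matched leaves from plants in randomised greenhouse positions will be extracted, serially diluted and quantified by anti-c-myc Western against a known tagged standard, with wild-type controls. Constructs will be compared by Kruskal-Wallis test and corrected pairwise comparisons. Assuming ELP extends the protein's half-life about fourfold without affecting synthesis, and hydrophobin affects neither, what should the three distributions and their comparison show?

A constitutively made protein accumulates until removal balances synthesis, so in expanded leaves its level is roughly proportional to synthesis rate multiplied by half-life. Synthesis varies widely among independent transformants because of insertion site, copy number and silencing. Each construct will therefore give a broad, probably right-skewed distribution, which a change in half-life will scale up or down.

Multiple insertions could mimic a fusion effect only if one construct systematically received more active copies. With a shared backbone, strain and selection, and transformations run in parallel, there is no reason to expect that. Across 30 to 50 independent plants per group, copy number adds spread to all three distributions, and a few exceptional plants have little influence on a rank test.

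The unfused and hydrophobin distributions should thus have similar medians and largely coincide. The ELP distribution should lie about fourfold higher, with a similar shape on a logarithmic axis, shifted by about 0.6 log₁₀ units. Some overlap is expected, and the best unfused plants may exceed the poorest ELP plants.

The Kruskal-Wallis test should be significant, with corrected comparisons separating ELP from both other constructs and finding no difference between hydrophobin and unfused. We will report individual values, medians and fold differences with confidence intervals, and read this pattern as a roughly fourfold gain in accumulation due to the ELP fusion.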